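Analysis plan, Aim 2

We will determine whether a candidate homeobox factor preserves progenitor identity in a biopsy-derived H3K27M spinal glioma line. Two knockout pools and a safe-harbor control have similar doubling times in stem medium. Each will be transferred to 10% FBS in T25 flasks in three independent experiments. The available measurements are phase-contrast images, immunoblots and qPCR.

The primary outcome will be re-emerged floating spheres at weeks four to five, on a day fixed by a control pilot. Cultures will continue through flattening and die-off, with floating cells retained, because genotypes can look alike until then. Flask totals will equal the mean of ten random fields multiplied by the ratio of flask area to field area.

Week 10 spheres and adherent cells will be assayed separately, since adherent controls can silence the factor and mimic knockouts. Evidence across lines is limited, so months without control regrowth will render this outcome uninformative.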